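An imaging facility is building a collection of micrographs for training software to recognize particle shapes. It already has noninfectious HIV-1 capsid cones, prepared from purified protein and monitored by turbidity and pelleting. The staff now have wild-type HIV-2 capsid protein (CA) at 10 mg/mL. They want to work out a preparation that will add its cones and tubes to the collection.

The natural plan is to reuse the HIV-1 mixture of NaCl and inositol hexakisphosphate (IP6) at pH 6, but HIV-2 CA fails to assemble that way, even with 3 M salt. A better plan follows from how each signal arises.

Turbidity and pellets appear only when small subunits join into large objects. For this protein, joining depends on the anion. NaCl appears inhibitory, whereas 1 M glutamate brings cloudiness within minutes. The first and most important choice is therefore glutamate.

Micrographs then record which shapes the subunits built. The acidity that gives HIV-1 cones drives HIV-2 CA mostly into small spheres. Because spheres also scatter light, fast clouding cannot guide the choice of pH. Cones and tubes call for pH 7.0, with IP6 to encourage closure.

These requirements lead to the following procedure.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, each at pH 7.0, with 1 µL of water.
2. Finish with 52 µL of CA stock, giving about 200 µM.
3. Hold at 37 °C for an hour, or longer if sluggish, following absorbance at 350 nm against a protein-free blank.
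4. Place 3.5 µL on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.
5. Spin the rest at 16,000 × g for ten minutes at room temperature. Wash with complete assembly buffer, and compare total, supernatant and pellet on a gel.
6. Classify at least 50 particles across several grid positions, since aggregates also pellet and deposition is uneven. If cones are scarce, raise CA toward 500 µM using a stronger stock.

The anion effect is unexplained, and experience across laboratories is mixed. Run a matched NaCl reaction to check it with your own protein.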